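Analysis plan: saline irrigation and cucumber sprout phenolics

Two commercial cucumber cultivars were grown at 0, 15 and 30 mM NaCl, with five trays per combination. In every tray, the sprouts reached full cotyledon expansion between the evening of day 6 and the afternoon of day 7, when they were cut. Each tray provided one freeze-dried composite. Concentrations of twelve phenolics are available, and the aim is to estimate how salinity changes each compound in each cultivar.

The tray composite will be the unit of analysis. Composites can mislead when sprouts arrive at the harvest stage a week or so apart, because early and late cohorts may have different phenolic profiles and different salt responses. Salt may then also alter the result by changing their proportions. In this experiment, all sprouts became ready within a single day across doses and cultivars. There is no late cohort to separate, so the standard analysis applies.

For each compound and chemical class, we will fit a linear model containing salinity, cultivar and their interaction. Each tray contributes one observation, so no random tray effect is required. Any repeat injections will be averaged beforehand. We will inspect residuals and use log concentrations if the spread increases with the mean.

Each salt dose will be compared with its own cultivar's control. We will report effect sizes with 95% confidence intervals and control the false discovery rate across compounds. Differences will be interpreted as effects of salinity on sprouts at full cotyledon expansion.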